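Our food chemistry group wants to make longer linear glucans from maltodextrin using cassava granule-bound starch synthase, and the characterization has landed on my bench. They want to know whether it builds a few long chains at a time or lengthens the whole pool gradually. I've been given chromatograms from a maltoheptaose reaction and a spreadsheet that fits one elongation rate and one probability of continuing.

The single rate in that spreadsheet worries me. Any preference for longer chains could be absorbed into the continuation probability. In barley, the corresponding enzyme looks distributive on small acceptors, then gains roughly threefold in activity and appears processive at about eight residues. Seven-residue chains collect just below that step, making maltoheptaose an ambiguous starting point. I don't know whether cassava behaves alike, and a rate series is how I'll start finding out.

I'll screen every length we can buy at 10 mM with 1 mM ADP-glucose, detecting released ADP. Next come paired time courses on maltotriose and a chain beyond any jump, provisionally maltodecaose, ending before donor exhaustion.

I'll rebuild the spreadsheet around dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c is molarity and each k is remeasured below saturation. Unmeasured longer chains get the last k, which I'll then vary. Both reactions must be judged against this distributive baseline at matching glucose uptake into chains.

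I'll claim processivity only where an early tail beats the baseline and the multiply extended product fraction has a positive zero-conversion intercept.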